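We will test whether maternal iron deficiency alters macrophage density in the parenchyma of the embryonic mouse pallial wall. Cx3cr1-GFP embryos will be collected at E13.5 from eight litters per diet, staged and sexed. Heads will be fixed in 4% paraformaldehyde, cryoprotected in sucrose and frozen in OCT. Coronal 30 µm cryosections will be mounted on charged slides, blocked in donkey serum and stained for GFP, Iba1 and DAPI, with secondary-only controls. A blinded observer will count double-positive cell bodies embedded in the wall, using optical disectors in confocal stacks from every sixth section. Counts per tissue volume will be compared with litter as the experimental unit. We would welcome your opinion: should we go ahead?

Let's start with what could be mistaken for a parenchymal macrophage. At E13.5, the meninges and ventricular surface carry macrophages that also express GFP and Iba1, so the markers alone cannot place a cell. However, we are counting only cell bodies embedded in the wall, and confocal stacks with DAPI should show those boundaries. Loosely attached ventricular cells could wash off during staining, but they are outside the population we want. An occasional cell inside a vessel might be included, though probably too rarely to drive a difference.

Next, iron deficiency could change how cells look without changing their number. Larger or more branched macrophages would inflate stained area or profile counts, whereas optical disectors count each cell once regardless of size. Thirty-micron sections do collapse on slides, but should leave usable depth, and accounting for measured thickness is part of the disector method. Dimmer markers could hide cells, although both are normally strong in this population and we are amplifying GFP with an antibody. Secondary-only controls should reveal nonspecific binding and red-cell autofluorescence.

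We might also worry about the reporter, since the usual Cx3cr1-GFP allele replaces a working copy of the receptor. With the same breeding scheme on both diets, that is a shared background and is unlikely to create a diet effect. Developmental delay deserves more thought, because macrophages are still colonising the pallium and deficient embryos may lag. Staging lets us recognise that, while counting per volume avoids mistaking a smaller wall for a sparser population. Density could still shift through changes in the surrounding tissue, but density is the question we asked.

I am fairly confident that none of these risks undermines the comparison, particularly as the litter is the unit for a treatment given to the mother. We should go ahead as planned.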